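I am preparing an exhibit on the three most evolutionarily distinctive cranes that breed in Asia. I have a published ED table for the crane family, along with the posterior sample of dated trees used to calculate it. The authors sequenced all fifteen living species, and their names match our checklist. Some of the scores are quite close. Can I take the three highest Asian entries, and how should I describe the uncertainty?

The natural first move is to sort the published scores and take the top three Asian breeders, and here that is right.

Sorting becomes unreliable when a table mixes scores calculated on a tree with scores imputed for species missing from it. Those filled-in values can run high or low according to the method, so they can win or lose a species its place. Your authors sequenced all fifteen cranes and calculated the table from those trees. Every score already rests on the species' own branches, and there is nothing to fill in or rebuild.

1. Read the table's legend for its units and summary statistic. Fair-proportion ED is Σ(L/n), where each branch between root and tip contributes its length, L, divided by its number of descendant species, n. It is usually given in millions of years.

2. Sort all fifteen species by the published score, using the median if it is supplied.

3. Keep the Asian breeders and take the first three. Filter the table without pruning the trees, since cranes elsewhere still share ancestry with yours, and removing them would raise some scores artificially.

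4. To describe the uncertainty, apply picante::evol.distinct with type = "fair.proportion" to the supplied trees. Count the fraction in which each Asian species makes the top three, and take the central 95% of its scores as an interval.

5. Present third and fourth place as a near tie if they often swap. Published analyses do not always agree, so check that your medians reproduce the table, and name the phylogeny and checklist in the credits.

On the panel, explain that a score combines a crane's own unique history with its share of the history it holds in common with relatives. The ranking could change with revised dates or species boundaries, but you can use it as published.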